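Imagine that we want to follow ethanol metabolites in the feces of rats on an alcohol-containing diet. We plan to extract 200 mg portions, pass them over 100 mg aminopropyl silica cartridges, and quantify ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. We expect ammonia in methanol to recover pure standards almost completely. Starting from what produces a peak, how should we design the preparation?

Model the peak area as A = kRMC + I, where k is instrument sensitivity, R is recovery, M is the matrix's effect on ionization, C is concentration, and I is interfering signal. Pure standards have M = 1 and I = 0, so their recovery says nothing about either term. In meconium, ammonia in methanol leaves large interferences despite recovering standards well.

Reducing I while preserving R requires impurities to leave in a fraction of their own. Bench experience with meconium on CHROMABOND NH2 supplies the order: EtS, then impurities, then EtG. That rat feces behave likewise is our assumed step, which needs checking.

Make solutions fresh, by volume.

1. Homogenize each portion with deuterated standards in 0.5 mL methanol. Extract with 1 mL hexane, spin, and reserve that layer. Mix the remainder with 1 mL acetonitrile and spin.
2. Apply 1 mL hexane to the cartridge, then the reserved layer, then 1 mL dichloromethane to elute fatty acid ethyl esters.
3. Recondition with 1 mL each of methanol and 1% aqueous formic acid, in that order.
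4. Load the supernatant, rinse with 1 mL methanol, and vacuum-dry for 3 minutes.
5. Elute EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
6. Wash with 1 mL of 1% formic acid in methanol, then 1 mL methanol. Dry for 3 minutes.
7. Elute EtG into another vial with 1 mL of 3% formic acid in methanol.
8. Evaporate separately under nitrogen at 50 °C, and unite the residues in 100 µL of 0.1% aqueous formic acid.

Even in meconium, M can remain over 20% away from 1, so calibrate in blank feces.

To test the assumption, process spiked feces alongside spiked meconium, assaying every fraction, washes included, for both analytes and interferences. Should the 1% wash contain EtG, try weakening it first. Commit the rat samples only when recovery and cleanliness both hold.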